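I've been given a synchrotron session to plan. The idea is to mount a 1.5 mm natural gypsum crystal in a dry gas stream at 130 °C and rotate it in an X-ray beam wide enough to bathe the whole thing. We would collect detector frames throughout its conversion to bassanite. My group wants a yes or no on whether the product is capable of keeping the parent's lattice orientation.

A brighter beam still averages the whole piece. Heated millimetre gypsum gives bassanite that is unoriented in bulk, even with aligned surface needles, whereas gypsum ground beforehand gives grains that diffract locally as single crystals. Rings therefore wouldn't justify a no. Whether trapped water or averaging over rotated domains explains the contrast is unsettled. I'll grind some to micrometre size, heat it for 1 hour at 130 °C, and collect low-dose electron diffraction from several grains. I'll count single-crystal bassanite patterns as support for inheritance in small grains only.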